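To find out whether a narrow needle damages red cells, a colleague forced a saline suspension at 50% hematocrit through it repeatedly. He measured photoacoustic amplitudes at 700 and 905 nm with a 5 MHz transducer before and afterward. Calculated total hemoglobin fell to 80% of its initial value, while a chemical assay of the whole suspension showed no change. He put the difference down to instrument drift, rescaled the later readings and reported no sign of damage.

The rescaling probably erased the damage he was looking for. In concentrated blood, near-infrared apparent hemoglobin tracks intact cells, so it drops with lysis even though the chemical total is conserved. He should restore the readings, normalize only for fluence and gain, and divide the final total T by the initial T0. Lysis is then roughly 1 − T/T0, or 20%, leaving an intact hematocrit near 40%. Support for this rule is still thin, and it can overestimate, so he should calibrate with that donor's cells mixed with known proportions of their lysate.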